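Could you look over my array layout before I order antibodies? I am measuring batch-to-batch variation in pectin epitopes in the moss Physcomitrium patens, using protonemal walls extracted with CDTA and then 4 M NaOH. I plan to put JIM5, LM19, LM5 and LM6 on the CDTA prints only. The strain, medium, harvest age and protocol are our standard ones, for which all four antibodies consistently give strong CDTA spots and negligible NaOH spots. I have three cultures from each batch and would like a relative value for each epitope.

Your layout is fine. Leaving pectin antibodies off the alkali prints causes trouble when the wall holds on to its pectin until the NaOH step. Spikemosses do this, even for the homogalacturonan that JIM5 detects, and an untested plant might too. Your plant is a true moss, a quite different lineage, and you already know where these four signals fall in this exact material. Since LM19 is also negligible in NaOH, the weak JIM5 there is not hiding a de-esterified pool.

I would run it this way.

1. Weigh equal amounts of dry wall material from each culture, and keep your usual extraction volumes, times and temperature.
2. Print the CDTA extracts as a dilution series with replicate spots and extraction buffer blanks. Put all batches on each array, so that differences in development cannot pass for differences between batches.
3. Probe one array with each of the four antibodies. Process another without primary antibody to reveal background from the detection reagents.
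4. Subtract background and, for each antibody, choose a dilution at which all samples are measurable and unsaturated.
5. Average the replicate spots to get one value per culture. The three cultures are your biological replicates.
6. Calculate each relative value as the batch mean divided by the mean of all batches for that antibody. Show the individual cultures too, so readers can judge whether batches differ by more than cultures within a batch do.
7. Report the values as semi-quantitative signals for CDTA-extractable epitopes. Compare batches within an antibody, because a darker spot with one antibody than with another does not mean there is more of its polymer.

You need no further pilot and no pectin probing of the NaOH prints. Order enough antibody for the CDTA arrays and their technical repeats.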